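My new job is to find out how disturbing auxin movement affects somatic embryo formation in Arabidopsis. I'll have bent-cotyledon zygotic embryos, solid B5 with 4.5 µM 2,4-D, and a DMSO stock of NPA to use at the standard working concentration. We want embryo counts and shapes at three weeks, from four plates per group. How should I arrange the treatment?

I'll be exposing delicate tissue to an inhibitor and scoring what fails to grow. If an exposure exceeds what cells tolerate, their loss gets counted as the drug's specific action. Stem-cell-derived brain vessel cells, for instance, die for unknown reasons at cytokine doses that merely activate other vessel cultures.

The local example is the synthesis inhibitor yucasin. It can kill all freshly dissected embryos, so they need a drug-free day first, and without that a zero means nothing until survival is confirmed.

But that requires a compound that fresh explants can't withstand. Mine is NPA, a transport inhibitor that can be applied from dissection in this very system. An extra transfer would gain me nothing. I'll dissect directly onto NPA or matched DMSO, move to half-strength MS with 1% sucrose and no 2,4-D on day 14, and count a week later, including a further group that gets NPA only after that move, when it most affects embryo number and shape.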